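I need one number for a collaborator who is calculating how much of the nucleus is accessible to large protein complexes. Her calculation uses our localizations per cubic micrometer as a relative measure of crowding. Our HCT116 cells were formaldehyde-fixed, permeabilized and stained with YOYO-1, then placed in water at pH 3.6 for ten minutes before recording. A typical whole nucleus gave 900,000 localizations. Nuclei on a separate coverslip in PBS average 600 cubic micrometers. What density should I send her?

Most people would divide 900,000 by 600 and send 1,500 per cubic micrometer. However, your nuclei were probably smaller when recorded. Plunging fixed cells into acid takes away around 40% of nuclear volume, although so little salt would suggest expansion.

Without paired measurements, estimate the recording density as N/(0.6 × V). That gives 900,000/360, or 2,500 per cubic micrometer. Tell her that this describes the contracted nucleus, whereas 1,500 refers the same count to the PBS volume. The factor is only a starting guess from one human cell line.

Accessibility depends on gaps that rescaling may not restore, and the acid shock also depresses localization counts, so I would repeat the experiment. Seal stained cells under freshly made PBS plus glucose (10%), glucose oxidase (0.5 mg/ml) and catalase (40 µg/ml). Let the pH drift toward 3.7 for three to five hours, following it in a parallel well, which deforms nuclei far less. Record when fluorescence reaches about one fifth and flashes separate. Measure each nucleus by confocal before and after, and use its measured volume without the 0.6 factor.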